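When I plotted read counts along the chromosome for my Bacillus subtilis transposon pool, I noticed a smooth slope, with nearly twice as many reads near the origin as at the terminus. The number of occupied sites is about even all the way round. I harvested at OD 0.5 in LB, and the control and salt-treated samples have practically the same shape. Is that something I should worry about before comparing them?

No, that slope is what you'd expect from rapidly growing cells. At OD 0.5 in LB, B. subtilis is replicating its chromosome more or less continuously, so sequences near the origin are present in more copies than those near the terminus. A twofold difference is quite ordinary. The even spread of occupied sites shows that the library itself covers the chromosome well.

Because the control and salt samples have the same shape, the effect largely cancels when you compare each gene with itself across conditions. Go ahead with your usual normalisation and test, such as TTR normalisation and resampling in TRANSIT, keeping the biological replicates separate in the input.

Once you have the results, plot each gene's log2 fold change against chromosome position and add a running median. It should lie flat and close to zero. If you see a broad hump or dip centred on the terminus, salt has slightly changed the replication profile. In that case, apply a LOESS position correction to each sample, which TRANSIT offers, and rerun the comparison. Keep the smoothing broad, over a few hundred kilobases, so that it doesn't erase real effects across an operon.

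The slope matters more if you compare different genes within one sample, for example when calling growth defects from read counts alone, so I would correct it for that purpose. For future samples, keep harvesting at the same growth phase, since an exponential culture compared with a stationary one can produce apparent fitness differences purely from chromosome position.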